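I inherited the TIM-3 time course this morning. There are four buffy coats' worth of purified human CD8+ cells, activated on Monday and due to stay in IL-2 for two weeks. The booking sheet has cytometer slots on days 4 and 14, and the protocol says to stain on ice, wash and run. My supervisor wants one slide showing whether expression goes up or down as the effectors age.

Nothing in this protocol lets antibody into the cells. By day 14 much of their TIM-3 may be inside, so I could report a decrease while the total climbs. I'll surface-stain two aliquots per harvest, fix and permeabilize both, and restain just one with the same conjugate, titrated against TIM-3-negative cells. My slide will show each donor's late-to-early ratio of background-subtracted medians, separately for surface and total. Since this paired stain still needs validating, I'll also save whole-cell lysates and check the direction by immunoblot.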